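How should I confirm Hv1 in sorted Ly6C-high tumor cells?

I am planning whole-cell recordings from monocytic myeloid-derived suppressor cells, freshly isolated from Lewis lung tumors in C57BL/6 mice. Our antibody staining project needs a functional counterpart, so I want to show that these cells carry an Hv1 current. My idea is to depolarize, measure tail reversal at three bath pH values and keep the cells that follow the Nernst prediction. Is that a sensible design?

That rule could cost you perfectly good cells. Hv1 currents in this population often stay below 100 pA, apparently too little for reliable tails.

Check a few cells first with short and 500 ms prepulses, with and without ClGBI. Use any clear, blocker-sensitive tails whose reversal follows pH, even if the shift is below Nernstian. Otherwise, keep the cells and switch to ramps.

In sodium- and potassium-free solutions, at pH 6.2 inside and 7.4 outside, ramp from −60 to +150 mV over two seconds every 10–15 seconds. Fit a line between −60 and −30 mV in each sweep and subtract it from that entire sweep. Read the current near +145 mV, averaging two or three sweeps.

The current shrinks reversibly as you take the bath through pH 6.4, 6.2 and 5.7. Step families should show a threshold near −15 mV at pH 7.4, climbing about 40 mV per unit of acidification. Finish with 200 µM ClGBI, which removes about three quarters.

Block alone is insufficient, so identify Hv1 from gating and block together, and report selectivity as unmeasured.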